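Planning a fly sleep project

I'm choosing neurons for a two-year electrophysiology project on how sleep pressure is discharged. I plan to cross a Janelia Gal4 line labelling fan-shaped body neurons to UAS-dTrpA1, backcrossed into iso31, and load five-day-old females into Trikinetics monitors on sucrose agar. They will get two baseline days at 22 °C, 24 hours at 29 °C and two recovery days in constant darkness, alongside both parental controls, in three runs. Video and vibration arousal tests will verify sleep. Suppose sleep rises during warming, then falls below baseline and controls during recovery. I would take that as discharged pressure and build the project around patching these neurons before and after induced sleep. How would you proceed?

Warming alters fly sleep by itself, and heat-induced sleep loss can produce a rebound. Both parental controls undergo the same shift, however, so a fall below those controls would be hard to blame on temperature alone. Paralysis or grooming could pass for sleep in a beam-crossing monitor, but video and arousal tests address that. Rhythms drift in constant darkness, though probably too little over two days to explain a fall in total daily sleep.

The harder question is which cells produce the effect. Thermogenetic activation identifies a circuit only if the driver is confined to it, because warming reaches every cell expressing dTrpA1. Janelia lines use enhancer fragments and are usually chosen for their brain pattern, yet many also express in the ventral nerve cord. This is a particular concern for fan-shaped body drivers such as R23E10, which includes sleep-promoting cord neurons. Such cells could induce real, reversible sleep, followed by reduced sleep during recovery. Every planned control would pass, since neither parent expresses the channel in either population.

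That ambiguity matters because the project depends on putting an electrode on the responsible cells. Fan-shaped body neurons might even change their excitability after sleep induced elsewhere, making the recordings appear to confirm a mistaken attribution. Reduced recovery sleep would be consistent with discharged pressure, but would not locate its cause.

The sensible course is to run the behavioural experiment with one addition before committing to patching: restrict dTrpA1 to the brain, for example with tsh-Gal80, confirming by imaging that cord expression is gone and fan-shaped body expression remains. If both the induced sleep and the later fall persist, these neurons become a reasonable target. If either disappears, the project risks recording from the wrong cells. Off-target expression is a substantial risk, although its contribution in this particular line remains uncertain.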